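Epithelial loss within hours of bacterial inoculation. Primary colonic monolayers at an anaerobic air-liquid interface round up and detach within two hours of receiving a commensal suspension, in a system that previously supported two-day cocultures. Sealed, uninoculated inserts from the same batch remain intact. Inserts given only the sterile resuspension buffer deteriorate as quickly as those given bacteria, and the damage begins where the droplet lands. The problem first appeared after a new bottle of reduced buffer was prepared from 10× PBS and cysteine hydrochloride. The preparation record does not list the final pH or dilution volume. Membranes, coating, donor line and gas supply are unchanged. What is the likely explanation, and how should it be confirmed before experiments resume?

The new buffer is almost certainly responsible, most likely because it is acidic. Cysteine hydrochloride can overwhelm the modest buffering capacity of PBS unless neutralized. Damage from buffer alone, beginning where the droplet lands, fits direct chemical injury, and an airlifted surface has little fluid to dilute it.

Two measurements on the suspect bottle should identify the fault:

- The pH should be 7.2 to 7.4. A markedly low value indicates missed neutralization, while a high one suggests excess NaOH.
- Osmolality should be roughly 280 to 320 mOsm/kg. Incorrect dilution of the 10× stock is the second candidate, and both errors may be present. Conductivity compared with 1× PBS is an adequate substitute.

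Prepare a replacement with 1× PBS and the previously validated cysteine concentration, typically 0.05% w/v. Adjust the pH with NaOH, bring to final volume, filter sterilize and pre-reduce. Recheck the pH after equilibration, since CO2 in the gas lowers it.

For confirmation, apply the usual volume of suspect buffer, corrected suspect buffer, fresh buffer or plain PBS to two or three inserts each, and image at 2 and 24 hours. Rescue by correction establishes the cause. If only plain PBS is tolerated, replace the cysteine stock or omit it and use degassed buffer.

Experiments can resume once fresh buffer leaves monolayers intact for 48 hours, with pH and final volume recorded for every batch.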